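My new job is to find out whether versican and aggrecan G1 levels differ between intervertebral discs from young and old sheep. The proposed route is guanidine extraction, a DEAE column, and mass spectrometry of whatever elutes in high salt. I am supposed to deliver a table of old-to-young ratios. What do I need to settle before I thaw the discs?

I need to know whether the column would keep the thing I am counting. It selects for glycosaminoglycans, so fragments without them will be under-recovered unless they bind some other way. If old discs have more cleavage, I could mistake that for less protein.

In aneurysmal human aorta, both G1 domains give weaker signal in the high-salt fraction than in the extract, although proteoglycans are enriched overall. Versican's cleaved G1 is separated out there, and aggrecan's probably is. That evidence is limited and comes from another tissue, so I can't assume a net loss in sheep discs. I can cheaply guard against one, though.

First, I'll dialyse into 20 mM HEPES, 150 mM NaCl, pH 7.5, and put away an aliquot of every extract. This matters most, because I can't go back for it after loading everything.

Next, I'll run the rest and save the flow-through and both peaks. My starting windows will be 250–600 mM NaCl for the early peak and 650–900 mM for the late one, checked by absorbance at 280 nm and dimethylmethylene blue.

Then I'll take two or three animals per age group and blot equal protein amounts of deglycosylated extract, flow-through and both peaks, using G1 antibodies that recognise the sheep proteins. Small bands that are strong in extract and faint in the late peak would tell me that the peak misses cleaved G1.

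For mass spectrometry, I'll deglycosylate and digest overnight at 37 °C with trypsin at 1:10 enzyme to protein. I'll compare 50-residue bins, expecting poor coverage of the glycosaminoglycan-rich stretches. My table needs G1 and G3 columns beside the totals, since totals could bury a regional loss.

If G1 sits mostly in large species that the late peak enriches at both ages, I can use that peak. Otherwise, my ratios will come from the unfractionated aliquots.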